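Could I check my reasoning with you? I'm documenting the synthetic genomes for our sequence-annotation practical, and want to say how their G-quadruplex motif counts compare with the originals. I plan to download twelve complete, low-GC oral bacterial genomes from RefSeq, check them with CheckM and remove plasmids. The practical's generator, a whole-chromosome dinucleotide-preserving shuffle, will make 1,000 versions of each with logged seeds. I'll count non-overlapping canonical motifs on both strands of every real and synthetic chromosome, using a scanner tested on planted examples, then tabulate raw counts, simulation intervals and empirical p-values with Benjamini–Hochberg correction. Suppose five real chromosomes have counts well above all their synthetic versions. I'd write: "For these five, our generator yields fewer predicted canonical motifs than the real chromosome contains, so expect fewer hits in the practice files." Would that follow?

The proposed sentence depends on what happens to a chromosome as it passes through the generator. It keeps its length, base composition and dinucleotide counts, including every GG and CC step, but loses its codon structure, repeats and longer patterns. A canonical motif needs four nearby runs of at least three guanines, so shuffling can readily change the count while working exactly as intended.

One risk is reading the difference as evidence of selection for quadruplexes. Coding constraints, repeats or locally GC-rich regions could each produce an excess over a whole-chromosome shuffle, especially in a low-GC genome. That would undermine a biological claim, but the sentence only describes the generator's output, and it holds whichever explanation applies. A codon-preserving or windowed shuffle would describe files the students will never receive. Likewise, the word "predicted" avoids any claim that these sequences fold in a living bacterium.

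Another risk is unequal counting. Plasmids are removed before shuffling, lengths match, and the same tested scanner applies the same overlap rule to both strands throughout. A motif spanning the ends of a circular chromosome could be missed, but roughly one lost hit would not explain a wide gap.

The resolution of the simulation is also sufficient. A real count above all 1,000 versions gives a one-sided empirical p-value of about 0.001, and five such results among twelve give adjusted values of about 0.0024. More directly, the practice files come from this same generator, so the simulated counts sample exactly what students will encounter. Restricting the statement to those five avoids implying anything about the other seven or about oral bacteria generally.

The conclusion follows, and the analysis and wording can go ahead as planned. Given the supposed counts, the risk of misleading readers is very low, and confidence in that judgement is high because the claim goes no further than the comparison actually made.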